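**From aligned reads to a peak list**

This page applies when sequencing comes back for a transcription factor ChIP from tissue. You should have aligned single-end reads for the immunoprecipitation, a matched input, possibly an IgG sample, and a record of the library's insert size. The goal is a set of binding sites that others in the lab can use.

1. Set `--nomodel --extsize` to the recorded insert size, because MACS2's own estimate can distort peak numbers.
2. Run at `-q 0.05` once per control and once with none, changing nothing else. Controls determine local background, so one with poor coverage can create peaks.
3. Subtract blacklisted regions and compare totals. A severalfold rise with a control is a warning.
4. Rerun at `-q 0.01` and, for human samples, with `-g 2.45e9` and `-g 2.7e9`. Unstable totals indicate borderline calls.
5. Score shared and run-specific peaks separately for summit-to-flank ChIP coverage and motif frequency against matched random intervals. This step matters most, since good shared peaks conceal bad additions.
6. Keep a control that chiefly adds credible peaks or removes artifacts. If it adds featureless, motif-poor ones, choose the no-control list and drop sites with matching control pileups, which are probably artifacts.
7. Verify established targets and log every total so others can review the choice.

This precaution rests on little evidence, so judge each dataset afresh. Broad marks and amplified genomes still need a good input.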